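Fat cells crawling through a fly pupa slow down when they carry the actin label Utrophin-GFP, probably because it stabilizes the filaments that drive them. The label gives clear pictures, and the slowing is measured by tracking nuclei in animals with and without it.

In Arabidopsis, the dye MitoTracker Red can make mitochondria look longer than protein markers do, possibly by altering membrane voltage or binding nonspecifically. Stained batches may agree perfectly, since all share the bias. In both cases, the means of observation contributes to the observation.

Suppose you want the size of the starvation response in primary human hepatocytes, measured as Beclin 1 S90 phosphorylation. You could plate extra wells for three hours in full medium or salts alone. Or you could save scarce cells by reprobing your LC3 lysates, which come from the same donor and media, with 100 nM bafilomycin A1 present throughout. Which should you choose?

Reprobing would give you a reference that had itself been acted on while alive, and so might already have moved.

| Case | Tool | Value at risk |
|---|---|---|
| Fly | Actin label | Normal speed |
| Plant | Dye | Normal length |
| Hepatocyte | Bafilomycin | Fed phosphorylation |

These cases share no known mechanism, and the first two cannot tell you the direction. In human cancer lines, however, this exposure induces S90 phosphorylation in fed cells. The antioxidant N-acetylcysteine prevents it, so reactive oxygen species are probably responsible. If hepatocytes behave alike, you would underestimate their response to starvation.

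Choose the extra wells. Calculate phospho-S90 over total Beclin 1, and divide starved by fed using only those drug-free samples. Run the fed bafilomycin lysate alongside them. A ratio above that of untreated fed cells would confirm the drug effect in hepatocytes. Keep the treated lysates for the LC3-II flux calculation.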